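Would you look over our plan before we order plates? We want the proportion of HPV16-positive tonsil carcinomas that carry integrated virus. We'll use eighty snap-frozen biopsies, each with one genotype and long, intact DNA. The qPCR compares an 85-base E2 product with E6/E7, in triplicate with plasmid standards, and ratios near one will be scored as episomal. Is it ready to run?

People usually fear fixation damage in tumour DNA, but yours is frozen and intact.

I'm more concerned that a single small feature must announce an event that takes many forms. Those without the feature vanish from the total or acquire the wrong identity. Bacterial RNA mapping offers an example: a library that captures only monophosphate ends misses hydroxyl-ended cuts, or misplaces them once the cell has trimmed them.

Your assay can announce only a break or deletion touching those 85 bases. A tumour with its virus opened in E1 or L2 can look episomal, pulling your proportion down. In cervical DNA, E2 alone misses around a quarter of integrations. I suspect a shortfall in tonsil too, but can't give you its size.

Before running, replace the lone target with five amplicons of 1–2 kb that tile E1 through L1, including the late genes. Match their lengths, lengthen extension, and check each standard curve. Score the smallest ratio to E6/E7, using 0.9 as a trial cutoff to be adjusted against intact controls. Then sequence junctions in a pilot set of both positive and negative tumours. Breakpoints should match depleted tiles, and the negatives will indicate how much is hidden by tandem copies or abundant episomes.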